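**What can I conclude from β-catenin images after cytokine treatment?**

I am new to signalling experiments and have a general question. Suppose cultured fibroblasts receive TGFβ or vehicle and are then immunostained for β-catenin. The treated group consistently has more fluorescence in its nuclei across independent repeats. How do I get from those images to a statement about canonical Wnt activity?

**Best answer**

You need the cytoplasm as a reference. APC knockdown activates the pathway and brightens nuclei, but TGFβ can brighten them simply by enlarging the cell's whole β-catenin supply, "active" form included, without driving Wnt transcription.

Compute N/C for every cell, where N and C are mean nuclear and cytoplasmic intensities, each minus its secondary-only background. Compare experiment summaries with their matched vehicles. Brighter nuclei support activation when N/C also rises, as it should with APC knockdown. Labs disagree about TGFβ's effect, so verify your interpretation with a TOP/FOP reporter.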